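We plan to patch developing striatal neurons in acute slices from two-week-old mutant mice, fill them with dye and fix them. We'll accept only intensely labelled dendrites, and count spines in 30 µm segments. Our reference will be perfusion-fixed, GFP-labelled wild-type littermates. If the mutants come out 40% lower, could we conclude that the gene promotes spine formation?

Best answer: Faint labelling is what most people would query, but your acceptance rule deals with that.

The difficulty is that only one group is handled while alive. Cells can change shape under physical disturbance, and the change then looks inborn. BeHAPe cells, a line used for sodium channel recording, develop membrane bulges just from pipetting or fresh medium, probably owing to a stray mutation.

In your design, any response to slicing or filling gets assigned to the gene. You might argue that slicing adds spines in CA1, making a deficit more convincing. But immature adult-born granule cells can show around 45% lower density in bright slice fills than after perfusion, possibly through retraction. That isn't established for striatum, but a similar effect would explain your entire result.

So no, you couldn't. Fill wild-type cells on the same schedule, or perfuse mutants carrying the same GFP label, and preferably do both. Calculate the mutant-to-control ratio within each preparation, since ratios seem more stable than densities in granule cells. A real deficit should give a ratio below one in both.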